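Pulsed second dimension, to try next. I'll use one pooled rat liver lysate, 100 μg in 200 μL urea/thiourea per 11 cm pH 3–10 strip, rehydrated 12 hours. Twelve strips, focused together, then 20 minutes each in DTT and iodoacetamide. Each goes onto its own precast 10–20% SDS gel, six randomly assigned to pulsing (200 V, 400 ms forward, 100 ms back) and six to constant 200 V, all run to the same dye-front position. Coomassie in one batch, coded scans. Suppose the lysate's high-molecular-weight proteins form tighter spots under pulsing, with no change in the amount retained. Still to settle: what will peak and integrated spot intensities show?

Integrated intensity is the background-subtracted optical density summed over a whole spot. Within the linear range of Coomassie, it follows the amount of protein present. Peak intensity follows the protein per unit area at the spot's centre. If the same amount occupies a smaller area, the peak must rise while the sum stays the same.

For a roughly Gaussian spot, integrated intensity is proportional to peak height multiplied by the widths in the two directions. As a rough illustration, a spot that narrows by 20% along the migration axis alone gains 25% in peak height. One that narrows by 20% in both directions gains about 56%.

Could concentrating the protein saturate the stain or scanner, flattening the peak and making the integral read low? That would need spots already near the top of the measurable range. Here 100 μg is spread over hundreds of spots, which is a modest load for Coomassie, and most high-molecular-weight spots will be faint to moderate. A very abundant liver protein such as carbamoyl phosphate synthetase 1 might approach the limit, but it would be recognisable by its flat top and would not change the pattern across the other spots.

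The comparison is otherwise well matched. Both arms share the lysate, focusing, equilibration and staining batch, and assignment is random. Pulsed gels will take longer to reach the same dye-front position, but any extra diffusion is already included in the final spot width. I will measure each matched spot out to its own background and compare the six gels in each arm.

The high-molecular-weight spots should show higher peak intensities under pulsing, in roughly inverse proportion to their area, with integrated intensities unchanged within gel-to-gel variation. They will look darker and sharper, and faint ones will be easier to detect, while containing the same amount of protein.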